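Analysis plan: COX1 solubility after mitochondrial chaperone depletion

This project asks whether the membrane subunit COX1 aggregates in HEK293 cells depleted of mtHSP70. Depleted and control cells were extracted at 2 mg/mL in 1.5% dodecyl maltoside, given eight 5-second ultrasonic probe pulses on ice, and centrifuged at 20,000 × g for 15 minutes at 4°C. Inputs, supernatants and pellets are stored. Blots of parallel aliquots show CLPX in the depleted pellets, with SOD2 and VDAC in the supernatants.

We will use the standard comparison of soluble and pellet fractions. That comparison can overstate membrane protein aggregation when lysates go straight from gentle detergent into the centrifuge, carrying readily dispersed material into the pellet. These lysates were sonicated in detergent before they were spun, and the markers show that the treatment extracted unaffected proteins while sparing a known aggregate. The stored fractions therefore suit the question, and no new extraction is needed.

1. Each pellet will receive two PBS washes. We will then add buffered 8 M urea with 1% SDS, matching the volume of lysate it came from, and shake it vigorously for one hour.
2. Equal volumes of input, supernatant and dissolved pellet will be run together, with each depleted sample beside its control. COX1 will be measured within the linear range of detection.
3. We will verify that the supernatant and pellet signals together account for the input. Any substantial shortfall will be investigated before that sample is interpreted.
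4. The insoluble share will be computed as P/(P + S), where P and S are the background-corrected pellet and supernatant signals.
5. For each biological replicate, we will subtract the control share from the depleted share, then report the individual differences with their mean and confidence interval.
6. Overall COX1 abundance will be taken from the inputs and shown separately, so that loss of protein is not confused with a change in solubility.

A reproducibly higher insoluble share in depleted cells will be read as support for COX1 aggregation. If there is no increase, we will report that no excess of resistant aggregates was detected. The methods section will give the detergent and pulse settings, because the result describes material that withstands this preparation and does not address weaker assemblies.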